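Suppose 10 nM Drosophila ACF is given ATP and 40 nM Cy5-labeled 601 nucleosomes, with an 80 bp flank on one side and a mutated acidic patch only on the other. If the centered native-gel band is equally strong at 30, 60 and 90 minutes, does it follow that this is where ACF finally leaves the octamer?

On this substrate, limiting ACF can produce centering early and movement toward an end only overnight or over days. For start → center → end, the centered band changes by inflow minus outflow. Once the starting material is spent, slow outflow looks like a plateau.

More enzyme or more time exposes that outflow. Therefore, run a 100 nM ACF course and sample the original reaction overnight, with matched no-ATP and wild-type controls. Continue for days if the two disagree, bands keep shifting or extra ACF is unavailable. If only the mutant leaves the center, and only with ATP, call centering an intermediate.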